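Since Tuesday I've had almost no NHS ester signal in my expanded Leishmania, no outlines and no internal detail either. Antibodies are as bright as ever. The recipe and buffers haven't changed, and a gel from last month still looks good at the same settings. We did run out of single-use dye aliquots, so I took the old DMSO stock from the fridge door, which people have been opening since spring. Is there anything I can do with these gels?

Yes, you can very probably restain them. The old stock has almost certainly hydrolysed, because repeatedly opened DMSO takes up water. Spent dye cannot couple and washes out, leaving the amines in your gels available.

1. Dissolve fresh dye powder in newly opened anhydrous DMSO, or borrow an aliquot known to work. Let the vial reach room temperature before opening it.
2. Wash a piece of one gel three times for 10 minutes in plain PBS. It will shrink, which is fine.
3. Dilute the dye just before use and follow your usual recipe, or use 10 µg/mL in PBS for 90 minutes, rocking in the dark. Keep Tris and glycine out.
4. Wash three times, re-expand in water and compare with last month's gel at the same settings. If it looks good, restain the rest.

The antibody signal should survive, but image anything irreplaceable first. Bound antibodies and residual blocker can take up some dye, so be cautious about apparent colocalisation with the NHS channel.

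If the test piece stays dim, try 20 µg/mL in 100 mM bicarbonate at pH 8.3. While you wait for dye, the gels can stay in PBS in the fridge, protected from light. Discard the old stock and freeze new single-use aliquots at minus 20 °C with desiccant.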